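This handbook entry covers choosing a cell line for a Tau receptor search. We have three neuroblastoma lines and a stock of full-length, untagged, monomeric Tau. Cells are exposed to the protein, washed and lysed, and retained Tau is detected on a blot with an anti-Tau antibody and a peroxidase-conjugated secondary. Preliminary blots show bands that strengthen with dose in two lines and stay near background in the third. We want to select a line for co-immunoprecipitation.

A bulky enzyme fused to Tau's N-terminus can suppress cell binding, apparently by masking a binding region, so enzyme fusions need testing in both orientations. Here the Tau is untagged, and peroxidase arrives only on the blot. Nothing is attached that could obstruct binding, so use the ordinary titration.

1. Plate equal cell numbers and prepare Tau dilutions around 200 nM. Include wells without added Tau, because these lines may make their own.
2. Incubate for 30 minutes at 4 °C in serum-free medium. Chilling limits uptake, so the signal mainly reflects surface protein.
3. Wash every well identically with cold buffer to remove unbound ligand.
4. Blot lysates with input samples and a loading control. These reveal degraded stock and unequal recovery.
5. Subtract each line's no-addition signal and plot the remainder against dose, so that endogenous Tau is not counted as binding.
6. Take forward the line with the strongest reproducible increase, since it offers the most bound material. Record the flat line as showing little detectable binding under these conditions.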